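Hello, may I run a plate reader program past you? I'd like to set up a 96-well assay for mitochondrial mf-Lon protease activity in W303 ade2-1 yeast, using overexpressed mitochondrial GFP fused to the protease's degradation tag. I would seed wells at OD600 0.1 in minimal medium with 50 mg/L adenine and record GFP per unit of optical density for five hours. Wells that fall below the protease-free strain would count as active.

Move the cells into low adenine before loading the plate. W303 ade2-1 shows loss of this reporter only when adenine is running out, so your program would score active strains as inactive.

Grow flasks with 50 mg/L adenine to OD600 1.2–1.5, wash, and resuspend around OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine. Fluorescence falls after 2–3 hours. Timing could differ in small wells, so keep the flasks shaking and read freshly diluted aliquots hourly. Include untagged GFP, which brightens, and score against protease-free samples taken simultaneously.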